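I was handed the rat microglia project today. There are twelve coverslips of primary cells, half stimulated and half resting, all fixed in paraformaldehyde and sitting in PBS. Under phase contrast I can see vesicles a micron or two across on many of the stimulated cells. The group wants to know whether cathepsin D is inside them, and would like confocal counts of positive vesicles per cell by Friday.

The antibody has to cross a membrane, so I need detergent, but fixation does little to secure lipids. On macrophages, a mere 0.01% SDS with 0.004% Triton X-100 can lift such vesicles off. My usual 0.1% Triton could leave me with beautifully stained, bare cells.

I'll start with 0.0015% SDS and 0.0006% Triton in PBS, allow 8 minutes at room temperature, and give one careful PBS wash. My 5% serum block, antibodies and remaining washes will all be detergent-free.

I should still expect around half the vesicles to disappear. That means counting them by transmitted light today, then again after staining, and dividing the second per-cell figure by the first. Friday's numbers will be labeled as minimums, with that retention beside them.

I can't assume a recipe based on one macrophage line and one marker suits microglia, so I'll try a few coverslips first. If internal signal doesn't beat the isotype and no-detergent controls, I'll nudge the detergents upward, remembering that the detaching mixture is only about sevenfold stronger. Then both groups get identical handling.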